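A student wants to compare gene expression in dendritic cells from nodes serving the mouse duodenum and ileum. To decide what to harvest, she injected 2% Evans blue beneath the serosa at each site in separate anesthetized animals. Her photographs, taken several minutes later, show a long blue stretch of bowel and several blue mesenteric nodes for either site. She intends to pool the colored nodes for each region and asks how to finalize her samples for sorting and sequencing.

**1. Can she choose her samples from these photographs?**

She cannot. At 2%, Evans blue spreads along the bowel, lymphatics and nodes, as does Chicago blue. A colored node therefore need not serve the segment she injected. Her pools could mix drainage territories and blur the expression differences she hopes to find.

**2. How should she establish which nodes to take?**

She should repeat the mapping with black Chinese calligraphy ink, such as AMI, which remains near the injection and reaches the node in seconds. India ink and graphite are unsuitable replacements because they sit in the wall without visibly draining.

She first tries the ink as supplied in the ileum, accepting it if the spot remains compact and a vessel and node blacken within a minute. For each site, she then exposes the nodes under anesthesia, starts recording, inserts a 29G needle horizontally with its bevel up, and delivers 10 µl. A small subserosal pocket shows that she has stayed out of the lumen. She follows the vessel to its node and takes a photograph at one minute. If good pockets yield no drainage, she changes the ink first. The pilot matters because the evidence is qualitative and covers only one brand of each ink.

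**3. What should go to the sorter, and how can she verify it?**

Counting the four small-intestinal nodes from proximal to distal, she should expect to collect the first for the duodenum and the fourth for the ileum. These also receive upper and lower jejunal lymph, respectively, which limits her interpretation. To verify the choice, she injects fluorescent antigen at the same sites in separate mice and analyzes each node by flow cytometry after 24 hours. Labeled dendritic cells should appear only in the mapped nodes. She keeps the nodes apart, since pooling can weaken that signal about fourfold.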